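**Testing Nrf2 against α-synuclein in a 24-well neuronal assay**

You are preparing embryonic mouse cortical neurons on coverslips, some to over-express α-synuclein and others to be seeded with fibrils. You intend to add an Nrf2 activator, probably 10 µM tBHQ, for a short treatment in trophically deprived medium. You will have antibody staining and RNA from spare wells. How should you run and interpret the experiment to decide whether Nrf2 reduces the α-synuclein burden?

**What goes wrong.** Expect no detectable reduction of over-expressed α-synuclein with 10 µM tBHQ. Nrf2 is epigenetically repressed in these cells, and relieving that with trichostatin A (TSA) does not rescue this treatment. The pathway nevertheless works when TSA is followed by CDDO-TFEA.

tBHQ also switches on the stress gene Jun independently of Nrf2, and kills neurons from 10 µM upward, so raising the dose is a poor remedy. It is still an open question whether it fails through stress or through too little activation.

**What to do.**

1. Prepare astrocyte-free cultures for the neuronal checks. Astrocytes turn on Nrf2 targets even when neighbouring neurons do not.
2. Confirm that TSA increases Nrf2 mRNA. Sixteen hours is a suitable exposure for this check.
3. Titrate CDDO-TFEA, assessing Srxn1 in separate astrocyte cultures, and Jun and survival in the neurons.
4. For the main experiment, give 1 µM TSA for 8 hours and follow it with 250 nM CDDO-TFEA for 24 hours.
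5. Include vehicle, each drug by itself and Nrf2-knockout neurons. Neither drug is effective alone.
6. Verify that the combination induces Hmox1 and Nqo1, and quantify α-synuclein, Jun and survival.

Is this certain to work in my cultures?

No. It does lower α-synuclein in short treatments of cultures like yours, but how well neurons tolerate CDDO-TFEA together with TSA has not been established. On its own, 250 nM CDDO-TFEA causes neither Jun induction nor death over short exposures. Your combination wells will show whether that holds with both drugs.

**How to decide.** Over-expressed α-synuclein should fall. On seeded coverslips, expect roughly half the aggregate staining, with endogenous soluble protein preserved. If nothing changes, revisit the Nrf2 mRNA and target checks before blaming the pathway. If α-synuclein falls and the neurons remain healthy, keep TSA followed by CDDO-TFEA as your protocol.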